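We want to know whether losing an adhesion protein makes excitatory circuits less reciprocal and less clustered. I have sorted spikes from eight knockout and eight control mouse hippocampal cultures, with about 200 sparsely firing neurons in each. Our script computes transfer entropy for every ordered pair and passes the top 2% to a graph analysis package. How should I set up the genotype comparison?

Rebuild each graph from positively correlated pairs before comparing genotypes. Transfer entropy rewards predicted silence too, so even among excitatory neurons, many top edges may join anticorrelated, mostly unconnected cells. Your graph statistics would inherit those errors.

Binarize the trains, tabulate source state against the target's next state, and keep pairs with n11·n00 − n10·n01 > 0, where n counts each combination. Plot score against lagged correlation and report each culture's negative fraction among top scores. Where it is large, filtering can yield several times more connections at equal precision, typically helping more than background correction.

A mismatched lag can make true synapses negative. If timing is precise and delays vary, first scan lags in roughly 1 ms bins and read each sign at the cross-correlation peak. That combination is untested, and the filter itself rests on limited simulations, so check both on simulated networks matching each genotype's firing.

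Then compare reciprocity and clustering at matched edge density, with cultures as replicates. Avoid same-bin mutual information, which inflates both, and describe the edges as candidates.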